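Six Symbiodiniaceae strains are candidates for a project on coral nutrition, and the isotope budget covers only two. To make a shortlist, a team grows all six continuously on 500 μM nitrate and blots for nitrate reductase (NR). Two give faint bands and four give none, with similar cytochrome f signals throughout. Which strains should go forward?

Start with what a lane measures:

R = background-corrected NR signal near 110 kDa / cytochrome f signal near 32 kDa.

R reflects abundance at harvest, which depends on nitrogen history. Steady nitrate growth can leave NR below detection. A capable strain and an incapable one can therefore both give R near zero, so these blots exclude nobody.

Detection requires the state in which NR accumulates, namely nitrate resupply after starvation. Hence, deprive at least three exponential cultures per strain of nitrogen for four days and measure R(0). Then supply 500 μM nitrate, with parallel 500 μM ammonium and nitrogen-free controls. Because darkness and ammonium oppose induction, use about 150 μmol photons/m²/s and keep the sources separate. Extract promptly at three and six hours, and calculate:

ΔR(t) = R(t) − R(0).

A reproducible, nitrate-specific increase identifies inducible NR and supports shortlisting. Timing and antibody recognition may vary between strains, so check both before rejecting any. Since R also counts inactive enzyme, ranking assimilation remains a job for the isotopes.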